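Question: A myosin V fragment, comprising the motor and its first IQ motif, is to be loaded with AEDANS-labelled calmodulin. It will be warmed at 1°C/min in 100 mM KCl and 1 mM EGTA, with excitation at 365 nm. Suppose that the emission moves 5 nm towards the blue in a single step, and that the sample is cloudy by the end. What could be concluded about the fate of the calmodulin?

Model answer: The label is on one member of a noncovalent pair, so heating can change whether that member is bound as well as how it is folded. A probe senses only its immediate neighbourhood, and a liberated protein may offer a less polar one than the complex did.

Calmodulin might thus be buried in aggregates, or might be floating free while the heavy chain causes the cloudiness. Choosing burial from the colour alone could place it in the precipitate when much of it is in solution. So far, we know only that the dye's surroundings have changed.

There is reason to suspect release: on a myosin essential light chain, AEDANS can emit about 5 nm bluer free than bound, and the blue thermal step probably reflects departure as the regulatory domain melts. Calmodulin need not behave alike.

To decide, compare unheated spectra of free and bound labelled calmodulin in the same EGTA buffer, then heat the free protein alone. Release becomes the likely assignment if free calmodulin is bluer, lacks the step itself, and remains in the supernatant when heated complex is cooled and spun at 140,000 g for 20 minutes.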